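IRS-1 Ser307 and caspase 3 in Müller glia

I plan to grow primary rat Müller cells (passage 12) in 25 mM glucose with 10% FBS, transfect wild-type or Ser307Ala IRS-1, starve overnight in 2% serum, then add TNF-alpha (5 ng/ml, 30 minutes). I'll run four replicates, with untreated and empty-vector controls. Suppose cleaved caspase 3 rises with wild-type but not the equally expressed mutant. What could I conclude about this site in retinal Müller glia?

Let's first ask what cells we have by passage 12. Primary Müller glia begin losing features such as glutamine synthetase and CRALBP within the first weeks or passages in serum, and drift towards a fibroblast-like state. Twelve passages also give contaminating cells time to expand. Overnight in 2% serum probably adds little, but the prolonged culture makes substantial drift likely. That matters because TNF receptor signalling, JNK activity and dependence on IRS-1 for survival all vary with cell state. Our controls share that drift and cannot expose it.

We should also ask what the mutation shows. Equal expression excludes a simple dosage explanation, but alanine substitution alone doesn't demonstrate phosphorylation, so we need a phospho-Ser307 blot.

Provided the rise depends on TNF-alpha, we can conclude that Ser307 is needed for overexpressed IRS-1 to support caspase 3 cleavage in these late-passage, Müller-derived cultures in high glucose. We cannot yet assign that role to retinal Müller glia, since our cells have probably dedifferentiated. We should compare glutamine synthetase, CRALBP and Kir4.1 with fresh isolates, then repeat the key comparison in marker-positive cells at passage one or two, or in retinal explants.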